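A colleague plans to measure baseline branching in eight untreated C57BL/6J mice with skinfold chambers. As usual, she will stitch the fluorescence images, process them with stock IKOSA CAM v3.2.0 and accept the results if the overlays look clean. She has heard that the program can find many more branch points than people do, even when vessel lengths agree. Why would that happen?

The gap is real, reaching about tenfold, and clean overlays cannot exclude it. The likeliest explanation is that the program renders very thick vessels as meshes and marks some junctions repeatedly. It also traces artifacts. These errors might stem from its training on chick membrane and fundus photographs, or from stitching or fluorescence contrast. Part of the gap could also reflect people omitting capillaries and defining junctions differently. Hand counting is not proven more accurate, but it is workable. She should examine her widest vessels first, then count branches herself under one fixed rule.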